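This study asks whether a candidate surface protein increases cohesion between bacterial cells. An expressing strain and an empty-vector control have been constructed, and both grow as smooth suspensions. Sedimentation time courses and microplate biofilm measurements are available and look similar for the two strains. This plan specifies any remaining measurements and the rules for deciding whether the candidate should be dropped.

Most analysts would first test the existing measurements for a difference and drop the candidate if none appeared. However, sedimentation depends on free cells forming clumps, and biofilm staining depends on surface attachment. A protein can change neither and still make packed cells harder to separate.

We will therefore measure pellet dispersal before deciding. Late exponential cultures will be adjusted to OD600 0.5, and 5 mL portions centrifuged in identical 15 mL tubes (3,200 × g, five minutes, 4 °C). **Each pellet will remain intact under its supernatant**, since resuspension destroys the contacts being tested. Tubes will roll at 33 rpm at room temperature, with OD600 sampled from the top at 0, 30, 45, 60, 90 and 120 minutes. These settings rest on limited evidence, so we will first check that the control disperses gradually.

Trapezoidal areas under the curves from at least three independent experiments will be compared by one-way ANOVA with Tukey's test. A smaller area suggests greater cohesion, provided total OD matches after final resuspension. A negative verdict requires confirmed surface display and a confidence interval for the difference within a prespecified margin.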